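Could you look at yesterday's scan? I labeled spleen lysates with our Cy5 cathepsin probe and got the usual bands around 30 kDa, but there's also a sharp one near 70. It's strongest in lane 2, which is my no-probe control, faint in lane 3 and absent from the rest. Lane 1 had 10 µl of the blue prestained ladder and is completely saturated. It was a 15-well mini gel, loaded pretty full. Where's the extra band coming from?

I don't have the scan here, but from your description it is almost certainly ladder that spilled over from lane 1. The blue dyes on prestained markers fluoresce strongly in the Cy5 channel, so a trace too faint to see by eye can give a sharp band. Yours fades with distance from the ladder and is strongest in a sample that never saw probe, which rules out probe labeling. A naturally fluorescent spleen protein should appear across all the lysate lanes.

The wells on a 15-well gel are small, and a little overflow is easy when they are nearly full. Check whether the band lines up with the marker near 70 or 75 kDa, rescanning at a lower PMT voltage if you still have the gel. Some markers are brighter than others, which may be why you see only one. Turning up the contrast on the existing image may reveal more rungs in lane 2.

You shouldn't need to repeat the labeling. Your cathepsin bands are well clear of this one, so quantify them as usual, provided they aren't saturated. Just look at 25 to 37 kDa in lane 2 first, since smaller markers could have spilled too. If that region is clean, lane 3 should be fine. If it isn't, treat lane 3 cautiously and use local background subtraction instead of subtracting the no-probe lane.

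Next time, use about 0.5 to 1 µl of ladder, made up to the sample volume with 1× sample buffer, and put a lane of sample buffer between it and your first lysate. Keep the wells no more than about two-thirds full, load the ladder last with a gel-loading tip and start the run promptly. That little ladder may be hard to see during the run, but it will show clearly on the scanner. For a clean figure, rerun your leftover labeled lysates this way, which will also confirm the explanation.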